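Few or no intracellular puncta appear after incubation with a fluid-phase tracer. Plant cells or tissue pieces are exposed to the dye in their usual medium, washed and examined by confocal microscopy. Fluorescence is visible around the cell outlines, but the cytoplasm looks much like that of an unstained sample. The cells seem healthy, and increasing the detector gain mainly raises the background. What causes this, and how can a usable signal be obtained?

Most likely, tracer trapped in the cell wall is swamping a very weak internal signal. Plant endocytic vesicles carry tiny volumes, and the wall both binds dyes and restricts larger dextrans. Extra gain cannot improve that contrast.

Use a small, bright, pH-insensitive tracer such as Alexa 488 hydrazide, starting around 1 mM, and compare 30 minutes, two hours and overnight. Long incubations mainly label vacuoles. Avoid fluorescein, which dims in acidic compartments. Wash three times for five minutes in medium, then image just beneath the wall, letting the outlines saturate if the detector tolerates it. Staining in small drops in a humid chamber keeps the cost down.

The quickest diagnostic is a parallel sample given 2 to 5 µM FM4-64 for 30 minutes. If puncta appear, endocytosis works, and the problem is tracer access or sensitivity. If only the plasma membrane labels, check temperature and aeration, and try younger cells. If even that stays dark, suspect a cuticle barrier and infiltrate gently or use root tips.

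Confirm any puncta against unstained and 4 °C controls, and exclude cells with uniformly bright cytoplasm, which are usually damaged. If the signal remains inadequate, protoplasts remove the wall problem, although their uptake may differ from that of intact cells.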